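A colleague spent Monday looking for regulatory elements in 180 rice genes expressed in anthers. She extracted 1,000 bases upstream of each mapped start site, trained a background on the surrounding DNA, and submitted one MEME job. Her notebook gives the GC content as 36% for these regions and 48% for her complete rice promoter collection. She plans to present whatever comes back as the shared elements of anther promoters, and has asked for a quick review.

The main change I recommend is a second search against a background trained on the complete rice promoter collection. Her present model shares the AT bias of her genes. A real AT-rich element with modest enrichment will look unremarkable to it and can be lost among all the possible motifs. She should let both backgrounds propose candidates and deal with composition later.

1. Drop recent gene duplicates. Shorten the input to 200 upstream bases, then try 500, because a full kilobase can dilute the signal.
2. Run MEME with identical settings under the all-promoter background and a local one covering a few kilobases around her start sites. Add a word-enumeration search with Weeder and merge all the lists. The local run stays because generic backgrounds can lose motifs too.
3. Mask the strongest motif and search again, masking an equal length in controls. This may uncover weaker signals, but it cannot replace the second background.
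4. Scan with the merged motifs and known plant matrices. Lower a score cutoff only if the peak near the start grows while distant matches barely increase.
5. Test composition with 10,000 dinucleotide-preserving shuffles. Enrichment is the real count over the shuffled mean, and p is the share of shuffles reaching the real count.
6. Test position by counting k sites in the proximal window and m in an equally long window immediately upstream. Use a one-sided binomial test with k + m trials and probability 0.5.
7. Test conservation inside sites against other promoter bases with a one-sided rank-sum test. Correct all three tests for the number of motifs.

She should lead with motifs that pass everything and inspect position plots for the rest, as sharp peaks and GC gradients can fool window counts. Anything seen only under the generic background is provisional until tested. The support for this procedure comes from one mammalian gene family, so she should confirm that it retrieves any established anther elements before calling others absent.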